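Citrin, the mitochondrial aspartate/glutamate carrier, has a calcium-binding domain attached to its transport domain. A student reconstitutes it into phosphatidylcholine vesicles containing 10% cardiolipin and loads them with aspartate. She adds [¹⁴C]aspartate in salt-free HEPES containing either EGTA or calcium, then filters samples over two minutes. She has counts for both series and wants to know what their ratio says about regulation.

Counts require both transport and retention, so roughly, signal = activity × vesicle competence. Therefore:

signal ratio = activity ratio × competence ratio.

Without salt, chelation strips counter-charges from cardiolipin and apparently destabilises vesicles. Calcium can then raise the competence ratio enormously while activity stays constant.

To bring that ratio towards one, reconstitute and wash with magnesium, and keep 1.5 mM free Mg²⁺ in both conditions. Estimate any remainder using the transport domain alone. Only stimulation that this construct lacks can reflect the sensor. Destabilisation is inferred, and a leakage assay can test it.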